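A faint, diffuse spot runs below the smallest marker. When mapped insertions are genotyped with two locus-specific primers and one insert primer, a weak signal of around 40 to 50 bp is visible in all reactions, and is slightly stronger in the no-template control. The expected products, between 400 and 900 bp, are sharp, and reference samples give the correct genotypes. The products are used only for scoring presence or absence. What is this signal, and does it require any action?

This is almost certainly primer dimer, and it needs no action. Your expected products are sharp and the reference samples give the correct genotypes, so you can carry on scoring as you are.

Primer dimers form when two primers pair briefly at their 3′ ends and the polymerase extends them. The result is roughly the length of two primers, which matches your 40 to 50 bp, and having three primers in the tube allows more pairings. It is stronger in the no-template control because there is no real target competing for primers and enzyme. Unused primers may also contribute to the haze. Neither indicates contamination, which would normally appear as a band at one of your genotyping sizes.

The spot is far from your 400 to 900 bp products, so it cannot be mistaken for an allele. Just score any sample showing only the spot as a failed reaction and repeat it, because a three-primer assay should give at least one proper band for every genotype. Keep including the water control and a known heterozygote, which shows that both products can amplify together.

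It would only be worth revisiting if the spot became bright while the real bands faded, particularly the larger band in heterozygotes. In that case, use a hot-start polymerase or set up on ice, then try lowering each primer to about 0.2 µM.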